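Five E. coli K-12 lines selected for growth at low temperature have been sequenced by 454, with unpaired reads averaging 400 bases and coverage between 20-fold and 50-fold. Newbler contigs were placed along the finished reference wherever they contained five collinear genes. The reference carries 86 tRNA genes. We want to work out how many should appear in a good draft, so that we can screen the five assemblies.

These drafts arise by joining overlapping reads, and joining becomes ambiguous at repeats longer than one read. Contigs therefore end at long repetitive tRNA arrays and rRNA operons. Leftover fragments are omitted or too short to place, so these loci usually contribute nothing, not even one copy per gene. It follows that:

Expected count ≈ reference total − all tRNAs in such arrays − all tRNAs in rRNA operons.

For K-12, this leaves roughly half, about 46. Coverage is absent from the formula because additional reads are no longer. Check this approximation against trusted drafts processed identically.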